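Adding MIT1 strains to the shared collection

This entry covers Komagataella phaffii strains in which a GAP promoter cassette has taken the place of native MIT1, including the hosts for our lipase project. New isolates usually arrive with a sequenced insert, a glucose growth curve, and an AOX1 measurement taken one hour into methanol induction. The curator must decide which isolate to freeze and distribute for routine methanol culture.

1. Request verified one- and two-copy isolates, optionally a three-copy isolate, and a native-promoter complemented control. One GAP-driven copy falls short of induced MIT1, giving weak target expression and slow methanol growth despite healthy glucose growth.
2. Assay MIT1, AOX1, DAS, and FLD1 transcripts before induction and every hour through hour four, because constitutive strains can start ahead and finish behind. Reference all values to ACT1 and the glucose-grown control.
3. Test 0, 0.01, 0.1, and 1% methanol for two to three hours. Native AOX1 and DAS transcripts peak around 0.1%, a response that extra copies should not be assumed to restore.
4. Record growth and formaldehyde for several days. Combine supernatant and Nash reagent 1:1, hold at 30°C for 30 minutes, and read at 410 nm, diluting into the 0.04–0.2 mM standard range. A passing peak is normal, but persistence suggests unbalanced production and consumption.
5. Bank the lowest copy number matching control growth and clearance. Two is likely, but few strains have been characterized, so verify yours.
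6. Issue native-promoter strains for work requiring normal responses to methanol concentration.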